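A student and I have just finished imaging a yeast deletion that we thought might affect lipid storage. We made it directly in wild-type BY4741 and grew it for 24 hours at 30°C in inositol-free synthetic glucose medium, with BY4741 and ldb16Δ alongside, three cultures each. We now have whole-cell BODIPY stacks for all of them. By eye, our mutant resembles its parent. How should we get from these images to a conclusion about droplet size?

Images like yours arise as cells approaching stationary phase pack neutral lipids into droplets, which take up the dye. How visible an assembly defect becomes depends partly on what is available to pack. Strains restricted to steryl esters produce only a few small droplets at 30°C, masking even seipin loss, and need a day at 37°C. BY4741 retains triacylglycerol synthesis, however, and shows strong seipin defects at either temperature. Your existing stacks are suitable, so go straight to measurement.

Make maximum projections, apply a consistent threshold, and divide touching objects by watershed. For objects with circularity 0.8–1.0, record the major axis of a fitted ellipse, and look through the remainder for clusters. Aim for 1,500 diameters per genotype and droplet counts from at least 100 cells, including any without droplets.

Overlay the histograms in 0.05 µm bins, culture by culture, because an average can hide changes at both extremes. If ldb16Δ stands apart while your deletion follows BY4741, conclude that it has no detectable effect on droplet size in these conditions.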